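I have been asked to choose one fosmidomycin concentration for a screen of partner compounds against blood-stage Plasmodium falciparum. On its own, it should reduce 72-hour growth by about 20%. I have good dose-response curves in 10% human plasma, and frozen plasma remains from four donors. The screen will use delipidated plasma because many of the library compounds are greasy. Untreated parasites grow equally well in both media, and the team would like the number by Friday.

I could read the IC20 off the existing curves, but that dose might suppress most growth in the screen. Once fosmidomycin blocks isoprenoid synthesis, parasites lean on external prenols for protein prenylation. Even 10% plasma supplies enough to protect them, probably as geranylgeraniol, so I expect delipidation to lower the IC50 about threefold. Equal untreated growth cannot reveal this, and the drug's negligible protein binding does not prevent it.

I need new curves first.

1. I will divide each donor's plasma and delipidate one half, so donor differences cannot hide the shift.
2. I will dialyze out the solvent and supplement that medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. These support growth without replacing prenols.
3. I will center its twofold dilutions on one third of our old IC50, cover sixteenfold each way, and adjust until I see both plateaus.
4. I will run the halves together, calculate IC50(whole)/IC50(delipidated) for each donor, and take the geometric mean.
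5. I will confirm salvage with 5 µM geranylgeraniol, extending that series upward to allow for a rise of tenfold or more.
6. If we can get a prenol kinase knockout, I will test it down to much lower doses. It should show no rescue and little shift. If it shifts as much as the parent, I will suspect another cause, such as leftover solvent.

Then I can calculate IC20 = IC50 × 0.25^(1/h), where h is the positive Hill slope in the screening medium, and confirm that dose on a pilot plate. The threefold figure rests on thin evidence, so it only positions my dilutions.

I must also avoid describing the screen as salvage-free. Prenols may survive extraction or come from the red cells, and lipid-rich albumin would bring its own geranylgeraniol.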